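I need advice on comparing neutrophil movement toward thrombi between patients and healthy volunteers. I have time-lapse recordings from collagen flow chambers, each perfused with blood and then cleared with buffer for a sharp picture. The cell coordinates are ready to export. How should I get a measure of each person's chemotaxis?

Directed tracks arise while passing blood keeps thrombi growing, probably because neutrophils climb attractant trails that stretch downstream. Clearing the chamber leaves even healthy cells sluggish and without upstream bias, so your recordings cannot establish a defect.

Collect new ones in directly labeled, hirudinated whole blood, flowing continuously at 100 s⁻¹. After ten minutes of thrombus formation, track crawling cells for twenty with no wash or pause. For each person, measure step angles to the flow and distances to the current thrombus edges, comparing distances with matched random tracks. Check that volunteers show upstream movement and proximity first.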